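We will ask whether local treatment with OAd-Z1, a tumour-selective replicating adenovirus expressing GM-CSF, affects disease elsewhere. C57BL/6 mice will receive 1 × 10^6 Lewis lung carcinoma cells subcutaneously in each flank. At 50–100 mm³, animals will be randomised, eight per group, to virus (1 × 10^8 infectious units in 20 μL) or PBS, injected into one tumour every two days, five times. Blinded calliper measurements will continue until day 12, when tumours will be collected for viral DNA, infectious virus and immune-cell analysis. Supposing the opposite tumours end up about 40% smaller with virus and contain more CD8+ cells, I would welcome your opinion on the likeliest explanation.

An uninjected tumour could respond either because virus reaches it or because treatment mobilises the host's immune system. Some leakage after intratumoural injection is likely, so the first question is whether enough could arrive to account for a 40% difference.

The full course is 5 × 10^8 infectious units. Adenovirus entering mouse blood is cleared within minutes, mostly by the liver. As a rough and generous estimate, if 10% escaped and 1% of that lodged in the opposite tumour, it would receive 5 × 10^5 units against tens of millions of cells. That could matter only with substantial amplification, and human adenovirus generally produces few infectious progeny in mouse cells. Direct oncolysis is therefore an unlikely explanation. The planned assays will address this, and traces of viral DNA without infectious virus would not indicate a spreading infection.

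Leaked particles could also provoke systemic innate cytokines. However, the amount escaping would be well below the intravenous doses usually associated with strong inflammation in mice. Such signals may assist the response, but are less likely to drive it than repeated stimulation at the injected site.

There, viral sensing and cell damage provide an adjuvant alongside tumour antigen, while GM-CSF, provided it is a form active in mice, recruits and matures antigen-presenting cells. T cells primed in the draining node can circulate to both tumours, which share the same antigens. Twelve days is enough for this, and the extra CD8+ cells fit it. Cell counts alone would not establish specificity or dependence, which would take tumour restimulation and CD8 depletion, and a PBS comparison does not isolate the contribution of GM-CSF.

The likeliest explanation is an abscopal effect, in which local treatment induces a systemic antitumour immune response, probably mediated largely by CD8+ T cells, that slows growth of the opposite tumour.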